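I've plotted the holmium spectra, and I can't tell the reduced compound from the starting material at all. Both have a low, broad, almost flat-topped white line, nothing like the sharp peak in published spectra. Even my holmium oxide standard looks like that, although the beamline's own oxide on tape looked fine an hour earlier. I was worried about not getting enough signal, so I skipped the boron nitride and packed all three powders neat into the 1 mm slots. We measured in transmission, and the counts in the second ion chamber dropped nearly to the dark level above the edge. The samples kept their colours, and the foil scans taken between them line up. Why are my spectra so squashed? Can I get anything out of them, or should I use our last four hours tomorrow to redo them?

Your samples are far too thick, so redo them tomorrow. Almost no beam gets through, and leakage, harmonics and dark current flatten the peak. These scans confirm holmium, but can't be reliably corrected to compare oxidation states.

- Tonight, weigh out about 4 mg of holmium per square centimetre of slot, and grind thoroughly with enough dry boron nitride to fill it. Prepare the complexes in the glovebox, with half-strength spares.
- Run the oxide first. Aim for an edge step of 0.5 to 1, total absorbance below 2.5 and a match to the beamline's oxide. If it's still flat, check for pinholes and harmonics.
- Measure both complexes back to back with the foil, since the real shift may be under 1 eV. If they are tris-cyclopentadienyl complexes, also compare second derivatives. The starting material's faint shoulder gives an extra minimum about 3 eV below the peak, which should vanish on reduction.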